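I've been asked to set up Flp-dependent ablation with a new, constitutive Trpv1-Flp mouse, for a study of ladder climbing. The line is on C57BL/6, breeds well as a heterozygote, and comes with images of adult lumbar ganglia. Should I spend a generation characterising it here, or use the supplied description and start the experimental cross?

Those images vouch for one place at one age. Elsewhere, other cells may share the defining marker and be removed too. Immunologists who carry CD4 over from mice as a T-cell label find it on many rat spleen B cells.

My unintended casualties could be proprioceptors, and I'd credit their contribution to climbing to pain fibres.

With Trpv1-Cre, embryonic expression causes recombination in back-muscle proprioceptors that contact the median motor column. Limb proprioceptors express different genes, so healthy legs and lumbar counts prove too little. Flp may behave likewise, so I'll characterise first. I'll cross to a reporter and score labelled parvalbumin neurons at T6–T9 and L3–L4 separately. After ablation, I'll compare erector spinae endings and median column VGLUT1 boutons with littermates'.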